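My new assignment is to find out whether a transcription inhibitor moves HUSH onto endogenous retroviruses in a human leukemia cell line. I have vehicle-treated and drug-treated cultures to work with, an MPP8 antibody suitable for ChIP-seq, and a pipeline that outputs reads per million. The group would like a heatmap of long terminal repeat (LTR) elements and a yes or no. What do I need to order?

A ChIP track follows one protein through every complex it belongs to. MPP8 is shared, so my heatmap could brighten without any HUSH arriving. That happens in mouse embryonic stem cells lacking WDR82, where MPP8 per total reads rises on HUSH-bound IAPEz elements while TASOR, a defining subunit, falls. I can't assume the same of drug-treated human cells, but I need TASOR under both treatments to claim recruitment.

Its antibodies are troublesome, so I'll tag the endogenous gene. Then I'll pull down TASOR and MPP8 from the same chromatin. My first check will be locus-specific qPCR at a few HUSH-bound LTRs, comparing drug with vehicle as percent input. If TASOR decreases and MPP8 doesn't, MPP8 is misleading there.

For sequencing, I'll define baseline targets by both proteins in vehicle cells and keep LINE-1s out of the LTR average, where they could mask a change. Any MPP8-only heatmap gets labeled as relative MPP8 signal, with HUSH unsettled at LTRs and TRIM28-bound sites. I'll order the tagging reagents and let TASOR supply the yes or no.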